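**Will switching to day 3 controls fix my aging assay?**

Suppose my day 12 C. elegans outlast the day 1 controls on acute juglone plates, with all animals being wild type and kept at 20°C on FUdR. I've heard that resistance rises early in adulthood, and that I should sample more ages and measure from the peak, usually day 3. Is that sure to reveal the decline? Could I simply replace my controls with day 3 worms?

Measuring from the peak works, but day 3 is not guaranteed to be your peak, because results differ between labs. In standard wild-type worms under your conditions, juglone resistance is highest near day 3 and falls afterward, while day 1 sits below day 12. The reversal you describe is therefore the expected result of using day 1 controls.

Run one full series before replacing them:

1. Arrange for synchronized adults aged 1, 3, 5, 8 and 12 days to be ready together, in at least three biological replicates of 20 per assay.
2. Follow survival hourly on freshly made 240 µM juglone plates.
3. Cross-check with daily counts on 2 mM paraquat plus 25 µM FUdR, and with 8 hourly counts at 37°C.
4. Compare ages by log-rank test for paraquat and repeated measures ANOVA for the others, giving each assay its own baseline.

Expect the two oxidants to peak around day 3, with day 1 still suitable for heat. On that result, move your juglone and paraquat controls to day 3 and leave your heat controls at day 1.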